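Quinone added to a succinate dehydrogenase assay occupies the pocket where certain fungicides bind, making them seem weaker than they are. Assays that rely on the mitochondrial membrane's own quinone avoid introducing this extra rival.

Similarly, a mutant of the autophagy protein LC3 that cannot be joined to lipid may stay diffuse in normal cells, yet reach membranes where no LC3 is lipidated. Possibly the normal protein excludes it. In both cases, performance seems to depend on who else wants the site.

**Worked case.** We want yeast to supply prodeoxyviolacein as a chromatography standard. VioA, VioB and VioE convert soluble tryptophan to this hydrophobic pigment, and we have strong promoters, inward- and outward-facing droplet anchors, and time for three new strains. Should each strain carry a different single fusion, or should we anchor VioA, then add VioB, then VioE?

The droplet surface corresponds to the pocket or membrane, and every additional fusion is a potential rival. In the cumulative series, VioE arrives only after two others have claimed space. Its benefit could be underestimated, and crowding would be indistinguishable from damage caused by the fusion.

Choose single fusions, because co-anchoring can sharply reduce yield, apparently through competition for surface. The rivals are essential enzymes, so keep them in the cytosol. Spend two strains on VioE, whose substrate is most hydrophobic, one in each orientation. Spend the third on outward-facing VioA, and compare all with the parent. Laboratories disagree about the penalty, so test any later combination against the winning single fusion.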